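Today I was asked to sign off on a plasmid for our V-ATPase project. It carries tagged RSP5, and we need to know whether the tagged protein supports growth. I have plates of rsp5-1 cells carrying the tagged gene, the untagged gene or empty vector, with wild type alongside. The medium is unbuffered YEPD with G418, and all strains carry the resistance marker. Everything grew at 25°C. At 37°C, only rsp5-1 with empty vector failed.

The comparison that decides this is tagged plasmid against empty vector on the same 37°C plate. The vector strain failed and the tagged strain grew, which is ordinary complementation.

I would hesitate if these were the pH 5 buffered plates we use for vma mutants. That medium lets rsp5-1 grow at 37°C unaided, so growth there would not show that a plasmid worked. These plates are unbuffered, however, and the allele should be temperature sensitive as usual. The empty vector confirms that it is. I have no reason to add a buffer comparison.

The other controls agree. Growth at 25°C shows that the vector strain was viable and resistant to the drug. Wild type shows that the warm plate was usable, and the untagged gene shows what rescue looks like.

I will compare tagged and untagged spots at the same dilution and note any difference in colony size. Then I will sign off that the construct complements the growth defect at 37°C, without claiming that this tests every function of Rsp5.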